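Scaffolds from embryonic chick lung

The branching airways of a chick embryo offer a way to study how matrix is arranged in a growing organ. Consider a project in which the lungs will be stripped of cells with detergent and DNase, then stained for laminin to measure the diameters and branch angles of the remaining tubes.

Mild reagents do not guarantee faithful geometry. Young mouse pancreas collapses in acetone, dilute NaOH and DNase, whereas prior EDC crosslinking preserves its structure and permits cell removal. Whether this extends to chick lung or detergents is unproven. Begin by agitating lungs in the carbodiimide EDC, at 5 mM in 0.1 M MES, pH 4.7, for 5 minutes at room temperature, with partners in MES alone. Rinse, decellularize, and compare laminin, nuclei and E-cadherin against native lung. Keep the pretreatment if it better preserves the tubes and cellular staining still clears.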